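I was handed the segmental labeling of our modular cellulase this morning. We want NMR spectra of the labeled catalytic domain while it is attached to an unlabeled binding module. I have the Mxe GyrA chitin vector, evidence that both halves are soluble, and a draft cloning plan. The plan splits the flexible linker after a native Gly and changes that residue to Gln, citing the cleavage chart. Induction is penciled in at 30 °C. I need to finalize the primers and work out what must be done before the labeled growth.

I am crossing out the Gln mutation. The chart tells me how readily a junction cleaves, but my yield is expression multiplied by the fractions that reach harvest intact, undergo thiolysis and ligate. With Gln, Lys or Arg at this temperature, water could cut close to half the fusion inside the cells, and I would be paying to label dead-end fragment. With Gly I expect to lose a tenth or less and still recover plenty. Gln may ligate worse too, though the evidence there is slight.

So the native Gly stays, and I will order primers for a second junction as insurance. Not every lab finds that Gly works well, and I would not assume it for another intein or a folded site. I need my own check.

That means an unlabeled pilot, induced at 25 °C for roughly six hours, with no thiol in the gel sample buffer. I will divide the free intein and fusion band intensities by their molecular masses and take the intein's share of the total as my loss. If that is large, I can switch junctions or drop to 18 °C. I must judge by intact fusion per liter, since cold cultures may make much less.

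The chitin binding will also be thiol-free. For release I will use 200 mM MESNA in strongly buffered HEPES at pH 7.4, for at least 12 hours at room temperature. Afterward I will run some beads on a gel to see what stayed uncleaved, and look for the thioester at 124 Da above the acid.

For the binding module, I prefer to expose the cysteine with a protease, because Ssp DnaB fusions can lose anything from nothing to everything in the cell.

The isotope order waits until a trial ligation works, as close to 1 mM as the fragments tolerate. Our enzyme is monomeric, so I need not square the efficiency as I would for a homodimer. Leftover fragments can go through another round. If conversion stays poor, split-intein splicing in vitro is my fallback, at the price of several linker changes. Last, I will compare activity with wild type, since the junction gains a cysteine.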